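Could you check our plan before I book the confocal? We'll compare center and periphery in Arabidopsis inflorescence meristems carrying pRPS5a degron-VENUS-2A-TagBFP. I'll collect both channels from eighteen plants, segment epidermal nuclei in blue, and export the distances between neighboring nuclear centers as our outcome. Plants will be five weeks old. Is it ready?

A two-color reporter compared across regions makes me look for a denominator, because a shifting one can invent an effect. In virus-free influenza reporter assays, for example, a normalized score can improve while output drops, because its reference drops too.

Your construct has a related trap. VENUS/TagBFP is inexplicably lower at the center even without a degron, so anyone inferring stem-cell signaling from it needs a nondegradable baseline to avoid an overestimate.

That problem requires dividing one brightness by another, however, and your outcome is a distance. The blue signal only locates nuclei, and the color ratio never enters the calculation.

Go ahead and book. Segment as planned, average the spacing in each region, and compare the paired values across your eighteen plants. You need no additional line or baseline correction.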